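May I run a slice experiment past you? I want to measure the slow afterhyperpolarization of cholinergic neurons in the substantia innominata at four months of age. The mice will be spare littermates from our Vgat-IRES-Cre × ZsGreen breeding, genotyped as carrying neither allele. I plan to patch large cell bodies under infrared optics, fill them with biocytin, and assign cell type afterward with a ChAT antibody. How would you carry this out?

Make sure every recording can be matched to its filled cell, since that match supplies the identity. Patch one neuron per hemisphere with 0.5% biocytin, sketch its position, and withdraw the pipette slowly to preserve the soma.

Your identification scheme is sound. Mislabeling becomes a concern in this colony when inherited fluorescence is used to name cells. The Vgat cross can mark most cholinergic neurons, a finding documented with just the ZsGreen reporter. People targeting GABAergic cells therefore use adult virus and stain their own mice, as labs' results differ. Your animals inherited neither Cre nor the reporter, so there is nothing to recombine or leak at any age. Your antibody detects the protein in the adult neuron you recorded.

Hold each cell at the same starting potential, evoke a fixed number of spikes, and measure the amplitude and decay of the afterhyperpolarization. Then fix the slices and develop the biocytin and ChAT signals as you intended. Go ahead with these littermates, and report the ChAT-positive filled cells as cholinergic.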